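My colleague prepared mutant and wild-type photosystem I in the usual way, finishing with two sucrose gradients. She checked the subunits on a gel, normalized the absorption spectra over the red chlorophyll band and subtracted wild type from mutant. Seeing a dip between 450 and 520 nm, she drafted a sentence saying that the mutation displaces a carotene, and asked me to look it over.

The sentence is premature. Two gradients can leave more loose carotenoid in the wild type, producing the same dip, and neither a gel nor HPLC would distinguish that from integral pigment loss. She should run both samples through another gentle sucrose gradient in parallel, collect matching bands, and overlay the identically normalized differences from before and after. If the dip disappears while the red difference holds, it was carryover. If it only shrinks, she should repeat the run. Only a stable dip exceeding wild-type variation merits confirmation as a missing carotene.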